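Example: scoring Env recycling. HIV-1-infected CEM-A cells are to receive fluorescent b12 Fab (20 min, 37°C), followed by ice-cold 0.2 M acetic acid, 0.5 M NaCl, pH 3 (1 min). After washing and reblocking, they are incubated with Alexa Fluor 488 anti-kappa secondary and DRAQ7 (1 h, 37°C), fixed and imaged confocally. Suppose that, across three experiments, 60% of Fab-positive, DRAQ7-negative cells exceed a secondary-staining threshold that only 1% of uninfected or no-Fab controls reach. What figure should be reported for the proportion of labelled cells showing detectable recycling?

The secondary antibody reports Fab that becomes accessible from outside a living cell, so the main concern is Fab that survived the strip. Uninfected and no-Fab controls cannot reveal this, because neither carries Env-bound Fab. To explain the result, however, the residue alone would have to lift most cells over the threshold. Acetic acid at pH 3 with high salt usually removes most of a monovalent Fab quickly, since there is no second arm to hold it in place. Surface Env is also sparse, so a residue of roughly a few percent should be faint by confocal imaging, whereas the secondary has a full hour to capture returning Fab. Residue could tip some borderline cells, but it is unlikely to produce most of the positives unless this Fab is unusually resistant to acid.

Acid damage could instead admit the secondary to internal Fab, but a membrane leaky enough to pass an antibody would also admit DRAQ7, and those cells are excluded. Nonspecific binding and pinocytosis of the secondary occur in the controls too, where only 1% reach the threshold.

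The figure to report is about 60% of viable, Fab-labelled cells showing detectable recycling within 1 h, with the 1% background stated alongside. Correcting for that background gives 59.6%, which is effectively unchanged. This is a proportion of cells and does not measure the fraction of Env recycled. A stripped sample kept at 4°C during secondary staining would verify the strip, and any appreciable positivity there should be deducted.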